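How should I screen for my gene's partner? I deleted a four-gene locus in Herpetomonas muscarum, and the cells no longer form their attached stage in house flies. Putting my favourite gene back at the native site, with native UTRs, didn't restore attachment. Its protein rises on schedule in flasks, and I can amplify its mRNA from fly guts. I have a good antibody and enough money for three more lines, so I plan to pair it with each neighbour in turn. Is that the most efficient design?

Best answer: Your screen assumes that the first protein is present in the fly, and you haven't measured that. Control in these organisms is largely post-transcriptional. Even a native-site construct can behave in flasks and make mRNA in the insect without detectable protein there. All three pairs could inherit that fault.

Build one line first, with the entire locus in its original order and spacing. Run it through flies alongside wild type, the knockout and your add-back. Dissect when the protein normally appears, adding a time before development diverges if expression starts that early. Do immunofluorescence on gut cells and flask-grown add-back cells with the same settings, taking background from fly-derived knockouts. Sort cells by morphology, then compare intensity and percentage positive within each stage.

If the full locus rescues and your add-back shows comparable, correctly placed protein, a partner search is justified. If stages that should stain are dark, redesign the construct. If those stages never appear, missing protein could either explain the arrest or follow from it. Neither negative result shows that a partner is needed.

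Evidence for this failure is thin and its frequency unknown, but your antibody lets you check.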